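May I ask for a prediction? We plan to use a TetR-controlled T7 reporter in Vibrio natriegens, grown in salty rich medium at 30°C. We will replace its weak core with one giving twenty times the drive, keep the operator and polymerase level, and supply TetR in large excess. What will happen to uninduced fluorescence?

You are pushing much harder against a restraint that leaves its target intact. Such restraints often let something through, and stronger input makes it visible. Mouse cells with their p53 protein inhibited still induce its target genes under severe DNA damage, probably for this reason. With TetR as the restraint and your new core as the stronger input, I suspect that an unchanged baseline is too optimistic.

In E. coli, leak persists despite excess repressor and equals δx. The coefficient δ depends on the operator arrangement, and drive x is polymerase level divided by the core's activation constant. If that holds in Vibrio, expect roughly twentyfold more fluorescence above background.

To find out, measure both constructs without polymerase, then titrate TetR to a plateau at two polymerase levels. Floor minus background should be proportional to x, with one slope. If so, add δx to a competitive-binding model with a fitted activation exponent, and reuse its repression parameters to select a tolerable drive.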